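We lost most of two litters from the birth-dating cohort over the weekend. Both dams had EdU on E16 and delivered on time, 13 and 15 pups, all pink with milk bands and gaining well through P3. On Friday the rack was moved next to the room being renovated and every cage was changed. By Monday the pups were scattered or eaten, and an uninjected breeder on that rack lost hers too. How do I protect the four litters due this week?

Move the four dams to a quiet room today, before they deliver, and then leave their nests alone. The likeliest cause is construction noise and vibration, compounded by the move and full cage change. Healthy pups through P3 and the same loss in an uninjected breeder make EdU very unlikely.

1. Choose a room that shares no wall, floor or ceiling with the works and has the same light cycle. Carry the cages by hand, with their existing bedding.

2. Do the last cage change two or three days before delivery, skipping it if birth is imminent. House each dam singly with paper nesting material, a shelter, and ample food and water.

3. Avoid changing cages until about P7. If one gets wet, replace only the wet bedding. At the first change, transfer the old nest with the pups.

4. Label the cages and speak to the supervisor, making sure weekend staff get the message. Ask for the contractors' drilling schedule too.

5. Check the weekend's temperature and lighting records and the rack's water supply. A water line or air hose left disconnected after the move is the main alternative explanation, and thirsty or lighter adults would point to water.

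6. Look in daily without opening the cage, checking for gathered pups, nursing and milk bands. Postpone nonessential handling for the first few days.

If no other room is available, use the farthest position on a separate rack with vibration damping pads, and ask for heavy work to pause through the first postnatal week.

If a dam scatters her pups, warm them, return them to the nest and recheck within an hour. If she ignores or injures them, call the vet and foster them to a calm dam with pups within a couple of days of their age. Mark fostered pups by paw tattoo so their injection history stays traceable. Also flag the weekend's survivors in your records, since stress and missed feeds can affect brain growth.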